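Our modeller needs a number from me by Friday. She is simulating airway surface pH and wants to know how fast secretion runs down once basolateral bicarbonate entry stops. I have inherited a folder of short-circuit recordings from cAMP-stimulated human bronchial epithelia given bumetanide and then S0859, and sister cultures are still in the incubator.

Her model could inherit a spurious lag, because S0859 also evokes a short upward current that survives CFTR inhibition. CaCCinh-A01 inhibits it, hinting at calcium-activated chloride channels without proving it.

I'll measure its duration in CFTRinh-172-treated sisters and omit that stretch before fitting. Subtracting their baseline-corrected response is an option only if it ends at baseline, since anything lower contains real inhibition. Rerecording with CaCCinh-A01 requires showing that the rise vanishes while CFTR current holds. I'll tell her that τ includes drug access, and send only plateau inhibition if too little decline remains.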